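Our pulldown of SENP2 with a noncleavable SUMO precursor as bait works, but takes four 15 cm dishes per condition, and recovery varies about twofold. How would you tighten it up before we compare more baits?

I would make one large batch of SENP2 input and test every bait against aliquots of it. Assuming you are pulling from mammalian lysate, expression and extraction are the likeliest sources of variation, especially as much of SENP2 sits at nuclear pores.

1. Check where you lose it. Blot equivalent fractions of pellet, cleared lysate, flow-through, washes and eluate. SENP2 in the pellet calls for better extraction, in the flow-through for more concentrated bait, and in the washes for faster handling.

2. Extract in a small volume. Start with 0.5 mL per dish of buffer at pH 7.5 containing 300 mM NaCl, 1% Triton X-100, 1 mM DTT and protease inhibitors. Sonicate briefly, clear and dilute to 150 mM salt. Leave out NEM and iodoacetamide, which modify the catalytic cysteine and may alter binding.

3. Pool the lysate and snap-freeze single-use aliquots, checking once that thawed material binds as well as fresh.

4. Standardize the beads. Try 10 to 20 µg of bait on 20 µL of magnetic beads, within their capacity, and confirm equal loading by Coomassie. Bind for one to two hours at 4 °C, give three quick, timed washes and elute in 25 µL of sample buffer.

5. Titrate the input from a quarter of a dish to two dishes. Choose the smallest amount that gives a clear signal in the linear range, then reduce the bait until recovery starts to fall, since excess bait hides affinity differences.

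6. Run triplicates, aiming for agreement within about 20%. In later comparisons, include empty beads and your current bait, normalize to that bait, and confirm differences with independent lysates.

If you still need too many cells, use an inducible line expressing tagged SENP2. If your question is only how SENP2 recognizes each SUMO variant, I would switch to the catalytic domain purified from E. coli. It needs only about a microgram per pulldown, though you lose any contribution from the N-terminal region.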